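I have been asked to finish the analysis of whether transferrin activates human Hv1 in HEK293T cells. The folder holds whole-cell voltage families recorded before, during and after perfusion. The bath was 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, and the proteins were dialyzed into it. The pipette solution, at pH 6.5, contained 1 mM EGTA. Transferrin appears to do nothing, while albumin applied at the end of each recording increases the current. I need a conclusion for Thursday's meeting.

Before I call this negative, could anything have hidden a response? That can happen when EGTA or EDTA is outside the cell. In HEK293T cells, a millimolar dose moves Hv1 activation roughly 40 mV negative by itself and can leave an activator with nothing to add. But the EGTA here was in the pipette. The bath had none, and the proteins arrived in that same bath. The albumin response also tells me that these channels still had room to be activated.

So I can do the ordinary analysis. I will convert current to conductance with G = I/(V − Vrev), using the measured reversal potential, and fit a Boltzmann curve to get the half-activation voltage for each condition. Then I will compare transferrin with baseline within each cell and use the washout to judge drift.

If the fits agree with the look of the traces, I will report no detectable activation at the concentration tested, along with the confidence interval on the shift. These recordings do not need repeating in another bath.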